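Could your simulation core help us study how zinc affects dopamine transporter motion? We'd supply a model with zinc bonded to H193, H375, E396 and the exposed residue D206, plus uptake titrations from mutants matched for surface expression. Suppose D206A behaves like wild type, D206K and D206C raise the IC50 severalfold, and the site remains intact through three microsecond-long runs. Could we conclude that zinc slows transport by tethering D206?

Reviewers usually ask first about unequal expression, which your matching deals with.

We would ask why the supporting results all involve something you put in, while taking the native group out changes nothing. An addition can generate the very signal that is then credited to the original system.

In your case, lysine could influence zinc from afar, cysteine could give it a new partner, and a bond written into the simulation will hold regardless. All three could occur with no native D206 contact, leaving you with a mechanism built on a tether that probably doesn't exist.

You could conclude only that the D206 side chain is unnecessary for inhibition and that its contact is questionable. Alanine silence doesn't rule out binding, but those modest shifts don't answer it. Labs' findings on the fourth ligand are mixed, so please compare D191 mutants in the same assay while we measure both aspartates' distances in zinc-bound structures. We would also run first without imposed zinc bonds, though even a stable site then wouldn't prove coordination. Hold back the D206 claim unless structural evidence supports it.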